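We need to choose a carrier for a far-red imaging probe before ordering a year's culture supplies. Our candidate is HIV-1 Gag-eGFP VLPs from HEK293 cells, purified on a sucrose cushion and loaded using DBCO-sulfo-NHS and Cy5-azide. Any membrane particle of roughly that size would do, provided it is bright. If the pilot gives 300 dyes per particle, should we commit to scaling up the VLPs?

That figure would not justify it. In this system most of the Cy5 ends up on extracellular vesicles, a minority that purifies along with the VLPs, while few VLPs acquire detectable dye. You would be paying to make mostly unlabelled particles, so log the 300 as a whole-mixture average.

Add a vesicle arm to the pilot by transfecting cells with noncoding plasmid and harvesting identically. Estimate the vesicles in your Gag stock as total minus fluorescent particles by nanoparticle tracking, and set the mock to that concentration. Label the two side by side in triplicate, with no-DBCO controls to subtract. After pelleting through 30% sucrose, recount and measure Cy5 against standards. Compare dye per mock vesicle with the Gag stock's entire dye divided by its vesicle count, and examine GFP and Cy5 at super-resolution.

Expect comparable values and little Cy5 on green particles. The mock vesicles should show some aggregation and carry roughly four times the mixture's dye per particle. Since either carrier suits your probe, order supplies for vesicle production on that result.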